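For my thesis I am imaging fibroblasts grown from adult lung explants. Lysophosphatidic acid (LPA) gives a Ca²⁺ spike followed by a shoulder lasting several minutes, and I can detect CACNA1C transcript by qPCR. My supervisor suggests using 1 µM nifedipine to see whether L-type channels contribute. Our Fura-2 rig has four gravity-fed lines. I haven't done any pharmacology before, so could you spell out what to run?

Fill your lines with normal saline, high-potassium saline, nifedipine and LPA, changing solutions for vehicle and combined treatments as needed. Two checks must come before any inhibition experiment.

Start with whether the channels function, which a transcript cannot tell you. Switch to about 50 mM KCl, lowering NaCl equally. Don't settle for 20 mM, as it may depolarise too weakly. Finish with LPA. If that gives its usual spike after potassium did nothing, an L-type role is improbable and blocker experiments will add little.

Next, ask what nifedipine does unaccompanied. Even 1 µM can raise Ca²⁺ in lung fibroblasts, although the evidence is narrow and the mechanism unsettled. Preincubating off the microscope would hide this. A lingering elevation or a loss of stored Ca²⁺ could then pass for block, and an ongoing rise could cover up real block.

Mount a new coverslip, record saline for two minutes, and open the nifedipine line for five to ten minutes without pausing acquisition. Wrap its reservoir in foil and take one quick 340/380 pair every 5–10 seconds, because the drug breaks down under ultraviolet light. Do identical runs with solvent only.

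For each cell, remove background, form the ratio R, and average the saline period to get R₀. Plot ΔR = R − R₀, noting the size and duration of any deflection. Believe a rise when it stands clear of noise and solvent runs, with brightening at 340 nm and dimming at 380 nm.

Such a rise makes nifedipine unsuitable here, and subtracting it cannot correct disturbed signalling. Choose a structurally different blocker and repeat the solo run. If the plot is flat, proceed to LPA plus nifedipine, and separately to potassium plus nifedipine. Compare spike and shoulder with same-day solvent controls, using the number of coverslips as n.

Write that L-type channels contribute only if potassium drives entry and a blocker with a flat wash-in reduces both responses. Otherwise, turn to store-operated and TRP channels, beginning by removing and restoring extracellular Ca²⁺.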